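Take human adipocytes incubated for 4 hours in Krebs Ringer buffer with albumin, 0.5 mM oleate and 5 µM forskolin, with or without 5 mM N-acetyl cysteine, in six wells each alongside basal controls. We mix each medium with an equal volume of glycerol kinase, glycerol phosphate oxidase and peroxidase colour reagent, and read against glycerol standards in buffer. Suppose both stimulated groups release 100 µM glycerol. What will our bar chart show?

With 100 µM glycerol in both stimulated groups, we would expect two equally tall bars above the basal controls, showing that N-acetyl cysteine leaves lipolysis alone.

However, we measure glycerol indirectly. The kinase and oxidase generate one hydrogen peroxide per glycerol, and peroxidase uses that peroxide to form the dye. N-acetyl cysteine is a thiol that reduces the oxidised dye intermediates, diverting the peroxide away from colour formation, and we carry it into the assay with the medium. A trace would hardly matter, but after mixing we have up to 2.5 mM thiol against only 50 µM peroxide, a fiftyfold excess. Even if 90% had oxidised during the four hours, we would still have a fivefold excess. Only one stimulated group contains it, and our standards in buffer cannot correct for it. Subtracting a blank will not restore colour that never formed.

We can measure the loss by adding 100 µM glycerol to cell-free medium with and without 5 mM N-acetyl cysteine. To get usable values, we should remove the thiol or use a peroxide-independent method such as LC-MS, confirming recovery with the same spiked samples.

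As the assay stands, the interference wins. Our forskolin bar will read about 100 µM, while the bar with N-acetyl cysteine will be far lower, possibly at or below basal. We will appear to have strongly inhibited lipolysis although both groups released the same amount of glycerol.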